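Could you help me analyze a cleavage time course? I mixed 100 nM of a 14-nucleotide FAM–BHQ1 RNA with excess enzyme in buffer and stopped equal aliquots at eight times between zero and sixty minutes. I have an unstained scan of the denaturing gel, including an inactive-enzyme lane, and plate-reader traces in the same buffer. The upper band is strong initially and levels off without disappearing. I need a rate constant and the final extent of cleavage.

Your time course can supply the relative brightness of the two bands, and that should come first. Do not borrow it from the plate reader or a FRET calculation, since either could make the final extent far too low. In a denaturing gel, BHQ1 may retain so little quenching that intact RNA gives more than half the signal of equimolar product. Your strong upper band is therefore no proof of bad probe. Chemical alteration of BHQ1 is the likely explanation, although neither the mechanism nor its generality is settled.

1. Identify intact RNA from the inactive-enzyme lane, then measure substrate S and product P above background.
2. If the kinetics are first order, fit P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt) together, sharing k. S0 is the initial substrate signal, and C is its plateau.
3. Calculate f = Pmax/(S0 − C). Keep C, because your reaction stops short.
4. Report the extent as P/(P + f × S).
5. Verify that the denominator holds steady across lanes and that k is comparable to your plate-reader rate.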